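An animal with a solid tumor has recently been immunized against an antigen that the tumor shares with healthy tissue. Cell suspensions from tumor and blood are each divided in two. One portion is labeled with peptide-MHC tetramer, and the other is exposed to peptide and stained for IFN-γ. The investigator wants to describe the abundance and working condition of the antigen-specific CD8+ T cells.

Each count arises from a different threshold. Tetramer labeling requires stable receptor binding, whereas sustained peptide can draw detectable IFN-γ even from impaired, low-avidity cells. Each count equals the true total times a detection probability, so dividing them yields only a ratio of probabilities, which cannot be read as a functional fraction.

Report both after background subtraction. Tetramer/IFN-γ below one in tumor but near one in blood suggests tetramer undercounting. Evidence is limited, so check your own system. Assess function through peptide titrations normalized to their plateau, and through IFN-γ intensity, TNF-α and CD107a among responders.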